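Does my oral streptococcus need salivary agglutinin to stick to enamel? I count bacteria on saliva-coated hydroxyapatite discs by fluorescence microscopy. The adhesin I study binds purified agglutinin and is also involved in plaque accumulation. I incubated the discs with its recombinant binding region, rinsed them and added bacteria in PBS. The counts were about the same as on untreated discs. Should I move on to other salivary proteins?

Keep agglutinin in the running. An adhesin involved in accumulation may bind itself, so your fragment could be hiding agglutinin while anchoring bacteria through their copy of the adhesin. Plain PBS is no guarantee against this.

Repeat with another adhesin that binds agglutinin as the blocker. Compare it with buffer and equal molar amounts of your fragment and a related nonbinder, recording both totals and the proportion of bacteria in aggregates. A drop with the new blocker alone supports a shared ligand. New aggregates with your fragment point towards bridging, though that explanation remains unproven.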